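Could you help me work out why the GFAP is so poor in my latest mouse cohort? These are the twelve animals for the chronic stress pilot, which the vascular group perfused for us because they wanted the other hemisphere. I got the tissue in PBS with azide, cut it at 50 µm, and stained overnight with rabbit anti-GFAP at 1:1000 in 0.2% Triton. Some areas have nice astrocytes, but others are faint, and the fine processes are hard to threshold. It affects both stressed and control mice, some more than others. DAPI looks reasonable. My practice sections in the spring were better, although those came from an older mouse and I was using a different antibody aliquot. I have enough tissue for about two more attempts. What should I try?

My best bet is fixation, since that was out of your hands and could explain the variation between animals. Ask the vascular group which fixative they used, how long each brain sat in it, and whether anything else was perfused. Long fixation can mask the epitope, while poor perfusion leaves patchy preservation, and DAPI can look fine with either. Ask specifically about fluorescent gelatin, since filling vessels with gelatin-FITC-albumin can leave GFAP uneven and reduce the stained area, possibly because of the warm fixative used with it.

Next likeliest is limited penetration, as one night in 0.2% Triton is marginal for 50 µm, followed by a weak aliquot. Some of the faintness may also be normal, because cortical astrocytes express little GFAP, especially in younger mice.

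Before using more tissue, look at your existing slides. Bright hippocampus and white matter with faint cortex suggests normal anatomy. Bright surfaces with a dim middle in a z-stack suggest penetration. Weakness that tracks fixation time suggests masking, while blood-filled vessels in the faint patches point to poor perfusion.

Use the first attempt as a small pilot on matched hippocampal sections from one good and one poor animal. Stain them with and without retrieval in 10 mM citrate, pH 6, at 80 °C for 30 minutes. Block in 5% normal serum with 0.3% Triton, then incubate free-floating in a fresh aliquot at 1:500 for 48 to 72 hours at 4 °C with rocking. Give the secondary three to four hours at room temperature. If you have spare spring sections, run the suspect and fresh aliquots side by side on those to test the antibody. If gelatin was used, include conventionally fixed sections from a mouse of similar age to check whether the perfusion is to blame.

Then stain all twelve together with the best condition, and image at identical settings. If citrate doesn't help, try Tris-EDTA at pH 9 on a spare section before committing.

Retrieval won't rescue poorly fixed tissue. In that case, exclude bad regions blind to group and fall back on counting astrocytes with SOX9 or S100β. Even good GFAP staining misses the finest processes, so base any morphology measurements on the main branches.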